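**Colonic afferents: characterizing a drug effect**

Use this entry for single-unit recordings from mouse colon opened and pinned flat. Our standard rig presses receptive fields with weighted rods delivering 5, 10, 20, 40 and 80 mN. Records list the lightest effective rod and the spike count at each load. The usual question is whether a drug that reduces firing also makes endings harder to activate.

Comparing the median lightest effective rod is customary, but rods round thresholds upward just as von Frey filaments do. Thresholds of 11 and 18 mN both score 20, so matching medians cannot establish that threshold was spared.

1. Ramp force continuously with a feedback-controlled probe on the most sensitive spot, and record force at the first evoked spike. This matters most because it removes the rounding.
2. Pilot 0 to 100 mN over 10 seconds, slowing if firing starts immediately. Then standardize rate and tip, since both affect threshold.
3. Score silent units as above the maximum, because dropping them hides increases.
4. Count spikes during separate sustained loads, so that firing has its own measure.
5. Claim a purely suprathreshold effect only when the threshold difference's confidence interval excludes a meaningful shift in that afferent class, because nonsignificance may reflect noise.
6. Test rods on the same units without pooling values, because evidence favoring ramps is indirect and comes from skin. Interpret rapidly adapting units cautiously, as slow loading may miss them.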